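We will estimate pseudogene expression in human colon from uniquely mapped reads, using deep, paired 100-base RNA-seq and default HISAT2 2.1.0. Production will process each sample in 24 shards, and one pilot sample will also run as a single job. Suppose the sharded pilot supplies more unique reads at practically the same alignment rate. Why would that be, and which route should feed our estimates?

Such a difference is expected. Sharding turns some multimapped reads into reported unique reads, raising their number by 1–2% and removing up to about a tenth of secondary alignments.

HISAT2 reuses junctions found in earlier reads, so every shard builds its own collection. Shards may lack real junctions that offer competing placements, or the single job may gather false ones that create ambiguity. Neither account has been tested, and we will treat neither output as the truth.

We will repeat the single job to measure noise, fixing version, index, options and threads per process throughout. We will compare unique reads, secondary alignments and positions, with the pseudogene estimates deciding whether sharding matters. Differences that are within noise or immaterial will permit sharding.

Failing that, we will repeat the comparison with a candidate remedy, `--no-temp-splicesite` plus a common list of trusted junctions, and check spliced reads against the default single job. If material differences persist or required junctions are lost, estimates will come from unsharded default alignments.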